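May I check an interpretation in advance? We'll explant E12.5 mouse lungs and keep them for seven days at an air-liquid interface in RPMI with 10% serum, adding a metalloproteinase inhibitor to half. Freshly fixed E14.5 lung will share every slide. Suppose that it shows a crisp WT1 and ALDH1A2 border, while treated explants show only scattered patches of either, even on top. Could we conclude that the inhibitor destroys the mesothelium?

Most readers would wonder about a failed stain, but a crisp border on the same slide would dispose of that.

Your reference, though, differs from the treated tissue by a week of culture as well as by the drug. A marker's meaning has to be established again after such a change, because staining can alter without cells being lost. You'd be at risk of blaming the inhibitor for something that happens anyway, and of calling it destruction without evidence that any cell had gone.

In fact, untreated lungs grown this way don't reproduce the in vivo pattern of either WT1 or ALDH1A2, so agreement between the two adds no assurance, and you can't assume that the upper surface is an exception. KDR also fails, while EMCN still shows the vessels, which illustrates how a cell type can outlast its marker. ACTA2, TAGLN and POSTN look much as they do in embryos. These observations are qualitative, and neither the cause nor the fate of the mesothelial cells is known.

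So you couldn't draw that conclusion. Have your untreated day-seven explants scored blind, across independent cultures. Unless they reproducibly show the border, report the mesothelium as not assessable in both groups and leave out coverage figures. To ask whether the drug removes these cells, first validate an independent lineage label, or find out whether the markers hold in a shorter culture.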